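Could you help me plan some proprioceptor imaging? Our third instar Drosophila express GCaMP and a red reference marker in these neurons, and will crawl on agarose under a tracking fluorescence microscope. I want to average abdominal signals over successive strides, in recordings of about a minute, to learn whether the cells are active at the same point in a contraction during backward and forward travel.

Your limiting resource will be successive backward strides. Left alone, these larvae go backward less than 1% of the time, usually for just a wave or two, so you would bleach the indicator while waiting. Floss tied around the thorax produces backward runs, said to last 3–10 waves.

1. Try the tie on about ten larvae of your imaging line. Use one filament of dental floss, initially tightened to indent the thorax without breaking it. Film each larva for 2 min beforehand, 2 min tied and 2 min after removal.
2. Continue if you get runs of three or more backward waves and crawling recovers, noting the share that respond. Otherwise, change the tightness and position on fresh larvae. Repeated head touch is the next thing to try.
3. Put each experimental larva on 0.8% agarose, invert the dish, wait 30 s and record forward crawling. Then tie it and repeat with the floss left on, checking that the knot does not hide your cells.
4. Alongside fluorescence, capture the denticle bands at 30 frames per second for 1–2 min. Track bands A1–A8 by hand. Their spacings give contractions of A1–A7, so choose neurons in those segments.
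5. Find each segment's phase from its multitaper coherence with A7 at the dominant frequency. Multiply the phase, in cycles, by the period if you need seconds. Align each cell's green-to-red ratio to its own segment's contraction.

Why the tie works is unsettled. It might provoke retreat, or it might disturb sensory feedback, which would matter for proprioceptors. You can check any apparent effect of direction against whatever reversals you obtain by touching untied larvae on the head.

Collect the main backward dataset from tied larvae, and present it as proprioceptor activity during induced backward crawling.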